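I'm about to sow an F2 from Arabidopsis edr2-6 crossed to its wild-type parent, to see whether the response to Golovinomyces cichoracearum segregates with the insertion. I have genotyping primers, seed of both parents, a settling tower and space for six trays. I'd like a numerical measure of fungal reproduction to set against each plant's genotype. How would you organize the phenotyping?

Most people would first dust the plants lightly and count conidiophores per colony on day five. Under those conditions edr2-6 can look like wild type, so you could see no association even if the insertion confers resistance. The likely reason is that the fungus needs living tissue, and the mutant's lesions appear only around day seven after a light dose.

Raise the dose and delay the scoring together.

1. Label and genotype the seedlings, and include both parents in every tray.

2. At three weeks, apply about 100 conidia/mm², checking delivery on agar-coated coverslips among the plants.

3. Harvest on day seven and stain with trypan blue, tracking which plant each leaf came from.

4. Count mature conidiophores per mm², since the colonies will have merged. Use five random 0.16 mm² fields per leaf, sampling every plant and at least ten leaves per genotype class. Retain necrotic and empty fields to avoid bias.

Expect the mutant parent to give about a fifth of the wild-type value. Judge cosegregation by whether similarly low counts track the insertion homozygotes.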